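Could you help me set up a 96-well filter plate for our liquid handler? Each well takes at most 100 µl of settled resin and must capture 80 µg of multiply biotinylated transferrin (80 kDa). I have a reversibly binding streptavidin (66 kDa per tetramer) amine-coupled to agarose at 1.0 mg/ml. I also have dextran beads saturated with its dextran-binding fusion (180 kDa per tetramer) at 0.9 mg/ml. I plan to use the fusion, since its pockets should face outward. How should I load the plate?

A well's capacity is the number of ligand molecules it contains multiplied by the targets each one binds. Orientation improves the second factor, but a bulky anchor can lower the first by more, and your similar milligram loadings hide this.

First convert to moles using the whole tetramer's mass. Your agarose carries about 15 nmol/ml, while the saturated dextran carries only 5.

Next, estimate mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000. Assume two sites for this bulky target, with efficiencies of 0.5 for amine coupling and 0.75 for the fusion. That predicts 1.2 and 0.6 mg/ml, respectively.

Loading 100 µl beds to 80% allows about 96 µg on agarose and 48 µg on dextran. Fill the plate with agarose.

Those efficiencies rest on limited column data, so overload a few wells for 30 minutes and subtract the protein in the flow-through and washes from the input. Measure the eluate too, then repeat at the robot's actual contact time, because brief contact may capture less.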